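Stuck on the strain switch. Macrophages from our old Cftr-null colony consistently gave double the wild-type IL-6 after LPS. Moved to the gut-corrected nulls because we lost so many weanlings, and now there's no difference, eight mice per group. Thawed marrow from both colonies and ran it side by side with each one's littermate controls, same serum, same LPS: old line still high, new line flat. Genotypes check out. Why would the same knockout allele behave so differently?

My best bet is that your new macrophages still have CFTR. The usual gut-corrected line's FABP-driven human CFTR is meant to be intestinal, but its macrophages express it too, which genotyping and mouse-specific RT-PCR won't reveal. I'd consider three causes, in this order.

1. The transgene is rescuing the macrophages. This fits your side-by-side run, although functional rescue is less certain than expression. More mice, fresh stock or transgene-matched controls are unlikely to help, since both groups would still express CFTR. You need a transgene-free model, and the flat result doesn't show that CFTR is dispensable.

2. Gut disease primed the old line's marrow. Inflammation, dysbiosis and poor growth can leave lasting changes in progenitors that could survive freezing and differentiation, and correcting the gut would remove the trigger. Compare IL-6 with donor weight records, and check fecal lipocalin-2 if you still have mice. If only the nulls got laxative or liquid diet, match that in controls.

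3. The backgrounds differ. Gut-corrected stocks are often mixed, so modifiers could mask the effect. Alternatively, 129-derived DNA linked to Cftr could have caused it, which littermates don't control for. A strain SNP panel will show whether backcrossing is worthwhile.

Start with the transgene. Run human-specific CFTR RT-qPCR on resting and LPS-treated new-line macrophages, using their ileum as the positive control and old-line macrophages as the negative. DNase treatment and no-RT wells are essential because the transgene is a cDNA. Expect a positive, in which case knocking out the transgene to see whether IL-6 rises would test rescue directly. No transcript makes rescue unlikely.

To separate the three causes, delete Cftr with Cas9 RNPs in transgene-free wild-type marrow from both backgrounds, alongside control guides, then confirm editing and repeat the LPS challenge. Genotype donors first, because new-line wild types may carry the transgene too. Higher IL-6 in both supports an intrinsic effect that the transgene masks. A rise only on the old background points to modifiers, and no rise favors priming or linked DNA.

Longer term, floxed Cftr with LysM-Cre tests the macrophage's own contribution without the weanling losses. Use Cre-matched controls and measure deletion in the macrophages. Save your remaining old-line marrow, and freeze sperm if that colony is still alive.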